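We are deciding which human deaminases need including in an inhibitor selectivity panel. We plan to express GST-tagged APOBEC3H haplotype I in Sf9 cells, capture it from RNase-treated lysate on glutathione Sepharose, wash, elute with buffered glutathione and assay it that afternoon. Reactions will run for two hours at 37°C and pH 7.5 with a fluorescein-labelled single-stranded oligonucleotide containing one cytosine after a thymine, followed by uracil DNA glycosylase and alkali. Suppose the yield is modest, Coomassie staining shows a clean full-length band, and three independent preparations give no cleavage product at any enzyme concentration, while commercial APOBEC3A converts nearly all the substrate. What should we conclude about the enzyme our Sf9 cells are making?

You have full-length protein, three negative preparations and a working APOBEC3A control. Haplotype I is also an unstable form of APOBEC3H, so the easy reading is that your cells make an inactive enzyme which the panel can omit.

Suppose, though, that it is active inside those cells. Where could you have lost it? The detection chemistry works, as APOBEC3A shows. A cytosine after thymine is a suitable target, and although pH 7.5 may be below its best performance, two hours at high enzyme concentration ought to leave some product. Inhibitory RNA is possible, but RNase treatment makes it a weaker explanation for complete silence. GST could interfere, although a tag on a flexible linker need not block the active site.

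That leaves the purification itself. Everything you assayed had been taken out of the lysate, washed and eluted. A marginally stable protein can lose its fold when diluted and separated from stabilising partners, and APOBEC3H normally relies partly on a short bound RNA duplex for its structural integrity. Meanwhile GST can stay folded, bind the resin and keep its damaged passenger soluble. Coomassie staining would show the same clean band either way.

Is this a serious possibility or just an excuse? For this particular variant it is serious, and the modest yield is compatible with it. Working the same afternoon does not prevent damage during washing or elution. Three preparations would simply repeat that loss, and the commercial control never went through your procedure.

I would conclude only that the eluted fusion has no detectable activity, and keep APOBEC3H on the panel provisionally. Assay fresh RNase-treated lysate from expressing cells beside matched lysate expressing a catalytically dead version, so that host activities cannot pass for your enzyme. I am confident that your results do not establish that the cells make inactive protein, and I think activity before purification is more likely than not.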